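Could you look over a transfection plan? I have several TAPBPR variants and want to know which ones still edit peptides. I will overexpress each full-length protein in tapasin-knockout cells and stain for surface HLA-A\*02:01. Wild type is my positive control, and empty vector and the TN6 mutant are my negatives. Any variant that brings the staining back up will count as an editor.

First fuse each luminal domain to the HLA-G transmembrane domain so that it reaches the cell surface. With its native anchor and tail, even TN6 restores HLA-A\*02:01 despite losing binding to folded MHC-I, probably by chaperoning nascent molecules. Your plan could therefore pass defective editors.

Test wild type and TN6 with both anchors, scoring fluorescence as (mutant − vector)/(wild type − vector) within each format. Expect TN6 to score high when full length and near zero as a chimera. Treat rescue as a proxy for editing only if the wild-type chimera rescues and its TN6 counterpart fails.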